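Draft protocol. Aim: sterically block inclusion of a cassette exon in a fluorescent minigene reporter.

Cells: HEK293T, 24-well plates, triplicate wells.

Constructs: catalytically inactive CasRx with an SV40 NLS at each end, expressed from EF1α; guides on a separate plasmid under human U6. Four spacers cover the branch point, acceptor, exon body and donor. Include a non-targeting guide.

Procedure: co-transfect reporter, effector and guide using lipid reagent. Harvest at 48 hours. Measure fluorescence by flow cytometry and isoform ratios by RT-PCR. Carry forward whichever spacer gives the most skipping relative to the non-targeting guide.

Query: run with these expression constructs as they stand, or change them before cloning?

What has to happen for this to work? The effector must load its guide, reach the nascent reporter transcript and bind before the exon is committed to splicing.

Will protein and guide meet? U6 transcripts are made in the nucleus and largely stay there. The two SV40 signals should bring CasRx to the same compartment. That could be a drawback for a cytoplasmic target, but pre-mRNA is nuclear. Does inactivation prevent guide maturation? No. The usual HEPN mutations remove target cleavage while sparing guide processing and binding.

Is binding enough without a repressor domain? I expect so for at least one spacer. The branch point, acceptor and donor all need access by the spliceosome, and dCasRx is a bulky obstacle. The exon body is less predictable, but testing four positions allows for that. Are the promoters suitable? EF1α and human U6 are both strong in HEK293T, and 48 hours is a reasonable window.

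Could the readout mislead me? A guide on the exon body could remain bound to the included mRNA and alter its translation. That would change fluorescence without changing splicing. Your RT-PCR would expose the disagreement. Blocking a splice site could also activate a nearby cryptic site, which would usually give a product of a different size. The non-targeting guide covers the general burden of expressing the effector.

What about delivering three plasmids? Lipid complexes usually carry them into these cells together. Cells that receive only the reporter would dilute the effect, but should do so similarly across spacers. Reporter RNA spliced before the effector accumulates would likewise reduce the size of the effect more than alter the ranking.

I find no reason to redesign, and I am fairly confident of measurable skipping with at least one guide. Clone the constructs as they stand and run the protocol as written.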